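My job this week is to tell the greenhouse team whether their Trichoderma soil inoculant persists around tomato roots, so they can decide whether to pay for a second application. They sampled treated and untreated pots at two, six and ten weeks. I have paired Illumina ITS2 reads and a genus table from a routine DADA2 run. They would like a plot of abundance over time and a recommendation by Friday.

I cannot yet read a zero in that table as die-off. Trichoderma reads can degrade sharply midway, and routine filtering and merging may then discard nearly all of them, however plentiful the fungus was. I could end up recommending a needless application.

So I will return to the primer-free reads and cut off the poor ends first, using Trimmomatic PE with SLIDINGWINDOW:5:20 for every pot. Complete pairs then go back through DADA2, with fresh error learning. I will plot persistence only after comparing merged fractions and Trichoderma counts between the old and new tables.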